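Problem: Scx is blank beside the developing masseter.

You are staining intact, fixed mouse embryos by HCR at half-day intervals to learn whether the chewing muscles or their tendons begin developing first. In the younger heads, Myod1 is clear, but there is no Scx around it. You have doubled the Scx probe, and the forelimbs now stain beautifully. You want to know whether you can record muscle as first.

Withhold that call until you have run HCR on fresh-frozen sections. Whole mounts can overlook weak facial transcripts and create a false sequence. Neither doubled probe nor bright forelimbs validates the blank cheek.

Freeze unfixed heads in OCT, section serially through the jaw, fix on the slide, and probe for both genes. Include the blank stages and go younger until sections are negative against no-probe controls. A shared first stage leaves the order open. Evidence for this problem is limited, so let your sections show whether the gap persists.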